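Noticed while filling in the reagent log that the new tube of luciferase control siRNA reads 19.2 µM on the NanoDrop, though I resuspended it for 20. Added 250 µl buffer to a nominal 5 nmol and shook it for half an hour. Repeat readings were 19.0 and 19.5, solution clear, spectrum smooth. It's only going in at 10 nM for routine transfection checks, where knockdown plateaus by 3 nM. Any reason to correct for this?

No, use it as it is. Your readings average about 19.2 µM, only 4% below nominal, which is within the ordinary combined error of the supplier's yield, your pipetting and the NanoDrop. The clear solution, smooth spectrum and close repeats all fit a properly dissolved duplex.

Treating the tube as 20 µM means your 10 nM transfections get about 9.6 nM. That is still more than three times the concentration at which knockdown plateaus, so adjusting the volume would make no detectable difference.

Log it as "20 µM nominal, 19.2 µM by A260, mean of three readings" and keep your usual dilutions. If you haven't already, split it into 10 to 20 µl aliquots and store them at −20 °C to save repeated thawing.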